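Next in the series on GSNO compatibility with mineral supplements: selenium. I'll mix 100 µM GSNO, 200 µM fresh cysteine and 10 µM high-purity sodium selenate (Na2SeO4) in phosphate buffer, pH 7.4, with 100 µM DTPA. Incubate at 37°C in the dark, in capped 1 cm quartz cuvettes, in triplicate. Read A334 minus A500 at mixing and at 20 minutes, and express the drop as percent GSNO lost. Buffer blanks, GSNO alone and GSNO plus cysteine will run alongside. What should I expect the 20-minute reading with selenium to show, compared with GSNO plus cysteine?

Selenium has a reputation for breaking down nitrosothiols, so I need to work out whether anything in my cuvette can become the active species. That chemistry runs through reduced selenium, such as selenols or the products that thiols make from selenite. I am adding selenate, which behaves much like sulfate and is very slow to accept electrons. Cells need enzymes to reduce it, and at the bench it takes something like hot hydrochloric acid. With 200 µM cysteine at pH 7.4, essentially all of it should still be selenate after 20 minutes.

Could some selenite come in with the salt? Even a tenth of a percent would give only 10 nM, against ten thousand times as much GSNO. Each selenium would need hundreds of turnovers within the incubation to shift the result by a few percent. With a high-purity reagent and such modest thiol, that seems too remote to justify another control.

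Cysteine itself will react, taking the nitroso group from GSNO to give S-nitrosocysteine and glutathione. However, the product also absorbs near 334 nm with similar strength, so the exchange is nearly invisible, and my percentage really describes total nitrosothiol lost. S-nitrosocysteine is more fragile, but DTPA restrains the copper and iron that decompose it, and darkness prevents photolysis. Whatever slow thiol-driven loss remains will occur equally in the cysteine control.

Nor do I see selenate disturbing the measurement. It does not absorb appreciably at either wavelength, and as an anion it will not occupy DTPA or displace metals from it. Red elemental selenium could scatter light unevenly across the two wavelengths, but forming it requires the reduction I have already discounted. My starting absorbance will be about 0.09, so differences of a percent or two will be ordinary noise.

I expect the selenium cuvettes to match GSNO plus cysteine within replicate scatter, both showing the same small drop. I am quite confident of that and will run the experiment as written.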